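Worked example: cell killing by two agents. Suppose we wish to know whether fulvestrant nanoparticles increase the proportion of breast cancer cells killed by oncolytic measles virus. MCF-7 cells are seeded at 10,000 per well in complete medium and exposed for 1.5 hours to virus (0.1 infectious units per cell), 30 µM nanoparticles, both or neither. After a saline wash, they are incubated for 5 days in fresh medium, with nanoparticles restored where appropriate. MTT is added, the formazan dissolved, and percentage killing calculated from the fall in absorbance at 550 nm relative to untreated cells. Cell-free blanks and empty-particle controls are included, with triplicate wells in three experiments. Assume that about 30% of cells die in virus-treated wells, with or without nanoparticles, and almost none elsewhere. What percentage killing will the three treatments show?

Living cells reduce MTT to purple formazan, so absorbance reflects the number of viable cells multiplied by their average reducing activity. The calculation treats any shortfall from the untreated wells as killing, including cells that were simply never produced.

Could a treatment lower the signal appreciably without killing anything? Fulvestrant can. It blocks and degrades the oestrogen receptor, on which MCF-7 proliferation depends, and arrests the cells in G1. It acts at nanomolar concentrations, so 30 µM should be ample even with incomplete release from the particles. Over five days, untreated cells might double about three times, subject to crowding, while treated cells manage only one or two doublings. That leaves roughly a quarter to a half as many cells, and arrested cells may also reduce less dye each. Cell-free blanks and empty particles cannot correct for this, because neither reproduces the drug's effect on growth.

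Virus alone will therefore show roughly 30% killing, or somewhat more if infection slows growth and early deaths remove future progeny. Nanoparticles alone will show roughly 50–75% killing, although almost no cells have died. In the combination, about 70% of that smaller population survives, giving 0.7 × 0.25–0.50, or about 18–35% of the control absorbance. Its apparent killing is thus roughly 65–80%. The exact figures depend on growth rate and on how soon the controls become confluent.

The combination will appear to kill at least twice as many cells as virus alone, and may do so consistently in all three experiments, even though the true proportion dying is 30% in both. We should report these readings as reduced MTT signal relative to control. To learn whether the nanoparticles increase killing, we need to count live and dead cells over time, for example by imaging with a membrane-impermeant DNA dye and including detached cells.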